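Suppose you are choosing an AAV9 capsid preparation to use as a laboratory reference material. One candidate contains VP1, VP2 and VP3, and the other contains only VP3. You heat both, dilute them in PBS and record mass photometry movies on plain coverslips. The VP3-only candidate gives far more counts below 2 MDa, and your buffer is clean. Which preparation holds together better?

You can't tell yet. With rAAV8, capsids repeatedly touching and leaving glass appear to generate false low-mass counts, which capsid-free buffer cannot reproduce. Heating makes VP1/VP2-containing capsids stick, quieting that background, while VP3-only capsids keep leaving and look more broken. Check whether AAV9 does likewise. Plot negative masses too, before and after heating, and calculate unbinding/(binding + unbinding) in mirrored capsid windows. If the spreads on both sides of zero follow that fraction, suspect background. Report fragments only if sedimentation velocity finds slower material, and test genome-sized peaks with nuclease.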